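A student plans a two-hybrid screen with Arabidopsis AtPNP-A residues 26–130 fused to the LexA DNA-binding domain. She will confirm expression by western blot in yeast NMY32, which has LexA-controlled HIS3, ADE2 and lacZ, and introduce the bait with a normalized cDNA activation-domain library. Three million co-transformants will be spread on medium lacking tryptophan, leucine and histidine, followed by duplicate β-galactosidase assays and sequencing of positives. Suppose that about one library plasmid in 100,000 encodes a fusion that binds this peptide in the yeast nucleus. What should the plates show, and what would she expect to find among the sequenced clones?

Omitting tryptophan and leucine selects for the two plasmids, and omitting histidine selects for HIS3 expression. Three million co-transformants, with one binder per 100,000, should include about 30 interacting clones. Sampling alone would put the count roughly between 20 and 40.

Could the bait activate the reporters by itself? If it did, nearly every co-transformant would grow, and lacZ would be no safeguard because it also responds to LexA. However, self-activation is a minority behaviour, most typical of transcription factors and proteins with acidic activating stretches. This bait is the mature portion of a small secreted protein, so there is no particular reason to expect it. The western blot does not address the question, but widespread growth would be unmistakable and could not be confused with a few dozen positives.

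Cells carrying a binder will recruit the activation domain to both HIS3 and lacZ. Colonies arising from leaky HIS3 expression should mostly fail the β-galactosidase assays. Because the library is normalized, abundant transcripts should not dominate, although a partner may still be recovered more than once.

She should therefore see roughly 30 well-growing, β-galactosidase-positive colonies from interactions, along with some background. Sequencing should reveal in-frame cDNAs encoding proteins or fragments that bind the bait in yeast, possibly with repeats, plus some of the usual false positives that retesting removes. These are her candidate AtPNP-A partners for confirmation in plants.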